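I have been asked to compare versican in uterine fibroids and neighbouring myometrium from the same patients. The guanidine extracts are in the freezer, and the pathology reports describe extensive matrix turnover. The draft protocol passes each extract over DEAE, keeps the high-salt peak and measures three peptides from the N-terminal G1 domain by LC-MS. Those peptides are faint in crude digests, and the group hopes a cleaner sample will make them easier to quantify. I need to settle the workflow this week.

Above all, I must reserve unfractionated extract and measure total extractable G1 there. The high-salt peak selects molecules carrying glycosaminoglycans. Proteolysis releases G1 fragments without those chains, such as versikine, and they elute earlier. If these tissues are heavily cleaved, I should expect the column to make our faint peptides fainter.

Could the lower background compensate? At equal peptide loading and comparable response, the signal ratio is about f/p, where f is the recovered share of molecules containing my peptide and p is the recovered share of protein. If I kept 12% of the protein and 4% of G1, I would get a third of the signal. I can expect only around threefold enrichment of proteoglycans overall, and the domains will not share it equally.

My pilot will go as follows.

1. I will dialyse into buffer with 150 mM NaCl at pH 7.5 and set aside that aliquot.
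2. I will run the DEAE gradient, keeping the flow-through, early peak (about 250–600 mM) and late peak (650–900 mM). Absorbance at 280 nm and a dimethylmethylene blue assay will set the boundaries.
3. I will deglycosylate and trypsinise everything identically.
4. I will sum intensities in 50-residue bins and plot log2(late peak/extract) along the domain map, comparing matched samples by repeated-measures ANOVA with Bonferroni correction. Coverage will be sparse where the chains attach.
5. I will test C-terminal G3 peptides alongside G1 in the late peak for chain-bearing forms. Each domain gets its own result, because a total could hide G1 falling while G3 rises, and G3 can come from fragments too.
6. I will immunoblot. Versikine in the extract and early peak, with large versican, biglycan and decorin late, would show that the column worked.

The evidence behind this expectation is limited and comes from diseased aorta. Myometrium with little cleavage might still gain G1, so both tissues need piloting.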